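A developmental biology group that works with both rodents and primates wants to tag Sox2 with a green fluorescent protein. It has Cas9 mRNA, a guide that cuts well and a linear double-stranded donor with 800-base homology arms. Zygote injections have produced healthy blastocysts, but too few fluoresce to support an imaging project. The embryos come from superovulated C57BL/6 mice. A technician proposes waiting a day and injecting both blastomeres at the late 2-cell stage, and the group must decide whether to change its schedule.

Delaying injection causes trouble when a schedule developed in mice is carried over to macaques. Cynomolgus embryos appear to take up a knock-in best as zygotes, much less well at two cells and least well at four, even though the later stages lie closer to their genome activation.

These embryos are from mice, so that concern does not apply, and the technician is right. Late 2-cell injection can be expected to roughly double the knock-in rate. The long G2 phase and open chromatin of this stage are the likely reasons. The group should proceed as follows.

1. Record the time of hCG administration and schedule injection for 45–48 hours later. Select healthy 2-cell embryos.
2. Prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and the donor at 100 ng/µl.
3. For a further gain, include CasRx mRNA at 100 ng/µl and three or four guides against Polq transcripts at 50 ng/µl each. This temporarily suppresses microhomology-mediated end joining, which competes with homology-directed repair. The benefit is often around twofold, although some loci respond little.
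4. Divide each collection between Polq guides and control guides, and inject both blastomeres of every embryo.
5. Confirm the knockdown in a sample by quantitative RT-PCR, and culture the remaining embryos to the blastocyst stage.
6. Divide the number of fluorescent blastocysts by the number of injected embryos placed in culture, so that losses from toxicity count against the treatment. Compare groups within collections over at least three rounds.
7. Sequence both insertion junctions, because fluorescence alone does not establish correct integration.

The genomic safety of the knockdown has had only limited examination, so any founders made with it deserve careful genotyping. The proposed injection schedule needs no adjustment.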